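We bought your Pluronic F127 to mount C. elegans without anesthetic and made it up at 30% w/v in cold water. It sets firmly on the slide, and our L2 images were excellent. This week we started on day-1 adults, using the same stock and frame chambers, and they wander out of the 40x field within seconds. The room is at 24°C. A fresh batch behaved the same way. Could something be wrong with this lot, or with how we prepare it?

Your lot and preparation are almost certainly fine. Adults are simply strong enough to burrow through 30% F127, whereas L2s aren't. Holding them also takes friction against the glass. I'd try these in order:

- Replace the frame with 30 µm polystyrene beads mixed into cold F127. Press the coverslip onto them, flattening adults to about half their diameter, which they tolerate well for ten minutes. With 40 µm spacers they still creep. Carry over minimal buffer, which dilutes the gel, and allow five minutes to set. Results can vary, so check with a short time-lapse.
- If they still move, use a 10% agarose pad in M9 with about 0.5 µL of 0.1 µm polystyrene beads (2.5% w/v) and a coverslip.
- If you need a chamber for longer sessions, consider a microfluidic trap.

Avoid chilling the slide to slow the worms, because cooling liquefies F127. Expect some nose movement and pharyngeal pumping with any of these mounts, so keep exposures short.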